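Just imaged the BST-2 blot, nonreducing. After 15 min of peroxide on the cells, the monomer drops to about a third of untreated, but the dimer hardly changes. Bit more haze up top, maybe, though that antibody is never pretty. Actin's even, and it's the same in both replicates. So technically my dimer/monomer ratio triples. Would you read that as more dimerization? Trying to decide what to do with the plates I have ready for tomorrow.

No. The ratio tripled because monomer disappeared, with no matching gain in dimer. My bet is that peroxide drove it into larger disulfide-linked complexes, which would explain the haze.

First, run leftover lysates fully reduced, ideally after PNGase F to sharpen the bands.

- If total BST-2 is unchanged, oxidized complexes or a reversibly masked epitope are likely.
- If it falls, check the pellet for insoluble protein, then try another antibody to distinguish epitope damage from degradation.

Use tomorrow's plates for 0, 5, 15 and 30 minutes of peroxide. Wash and lyse with fresh 20 mM N-ethylmaleimide to block oxidation during lysis, and keep the pellets. Run samples with and without DTT, transfer the stacking gel too, and quantify monomer, dimer and haze separately against the reduced total.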